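Antibody staining for glucocerebrosidase is meant to reveal whether brain tissue is short of this enzyme. In one inherited dementia, the mature form declines while an incompletely processed form builds up. An antibody that binds both can make the tissue look normal.

Tracer assays of ether lipid synthesis have a related weakness. In cells with defective fat breakdown, palmitate restores labelling of one lipid class but leaves a second unchanged, so their sum understates recovery. Both measurements bury the informative component among others that behave differently.

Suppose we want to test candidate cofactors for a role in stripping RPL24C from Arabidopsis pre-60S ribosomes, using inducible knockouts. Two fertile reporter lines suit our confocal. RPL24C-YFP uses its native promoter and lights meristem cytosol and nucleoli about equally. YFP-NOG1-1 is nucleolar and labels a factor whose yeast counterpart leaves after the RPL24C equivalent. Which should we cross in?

Like the broad antibody, RPL24C-YFP reports two forms at once, here bound and free, so retention could go unseen. In fact, its cytosolic signal drops after a block, for unknown reasons and against the yeast and human precedent. Waiting for a rise would eliminate real cofactors. Lipid classes can be read separately, but these pools share the same pixels, so we need a different reporter.

1. Cross in YFP-NOG1-1 and verify that uninduced cytosol is dim.
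2. Image induced and control meristems at three days with identical settings.
3. Score increased background-subtracted cytosolic intensity, setting the threshold from control variation.
4. Confirm hits by mass spectrometry of cytosolic 60S fractions, which should be enriched in RPL24C, NOG1-1 and BUD20.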